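## Comparing lactoferrin products against yeasts

Bovine lactoferrin products with similar free iron-binding capacity do not necessarily inhibit yeasts equally. Against Candida and Cryptococcus in defined media, a highly pure product can have a minimum inhibitory concentration (MIC) about eightfold higher than less pure dairy powders, even after identical iron depletion. This rests on few products, so purity is no general sign of weakness. But predicting potency from purity and empty binding sites can miss a large difference.

### What is known of why

Iron matters: loading active dairy powder to about 70% saturation removes its measurable activity when used alone. Yet removing iron helps the weak product only modestly, leaving it about sixteenfold weaker than untreated powder that holds more iron. Depletion does not improve powder that is already low in iron.

The cause of the remaining gap is unknown. Potent lactoferrin fragments in the powders are one possible explanation, and other antifungal milk proteins are another. Intact protein is the main gel band in both kinds of product, and the powders' extra minor bands are not established as predictors of potency.

### What to do

Measure your lot's MIC beside a second source, ideally one known to be active, using your own strain and medium. If the MICs are measurable and agree within your replicate variation, record the lot and proceed. If they clearly differ, vary source and iron separately:

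1. Prepare untreated, depleted and loaded portions of each product. A workable depletion is dialysis against pH 3 citrate for 24 hours, then water for 24 hours. To load, incubate with ferric nitrilotriacetate at two irons per protein for 1 hour at pH 7.4, then dialyse against water for 48 hours to remove excess iron.
2. Remeasure protein, since dilution during dialysis can mimic lost potency. Measure iron by ICP-MS and calculate saturation from two sites per protein.
3. Assay all portions together. Compare within each product for the iron effect, and between depleted products for the source effect.

A gap that closes because the weaker product improves points to iron. One that persists at similarly low saturation points to another product difference, without identifying it.

### Limits

Synergy with amphotericin B in these yeasts survives iron loading and differs little by source, so assess it separately. Most moulds show no MIC with either kind of product. Whether the gap extends to other lots, human or recombinant lactoferrin, or foods is not established, so compare sources there too.

For lactoferrin used alone, choose each lot by its measured MIC under your own conditions.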